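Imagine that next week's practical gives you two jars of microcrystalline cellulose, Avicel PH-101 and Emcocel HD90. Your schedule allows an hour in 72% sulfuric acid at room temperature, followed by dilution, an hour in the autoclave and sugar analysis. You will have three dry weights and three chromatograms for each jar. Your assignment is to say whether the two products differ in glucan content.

Check for residue and balance your sugars against dry mass before you compare those jars. Spin each tube and look at the bottom. Then multiply hexose masses by 0.90 and pentose masses by 0.88, add them, and ask whether you have recovered what you weighed.

Why bother? Avicel hydrolyses almost completely on this schedule, but Emcocel leaves solid behind, so its glucan reads low. You could mistake a difference in dissolution for a difference in composition. Normalise to 100%, and you hide the failure altogether. We know this from only one batch, so let your own tubes tell you about yours.

If your Emcocel leaves a pellet or trails Avicel beyond replicate scatter, exclude moisture, lignin, extractives and degradation. Then ball-mill it and swell it for four hours at room temperature. Do both, because their individual contributions are unknown. Expect considerably more glucose, with about 6–7% of the mass still missing.

If glucose climbs while xylose and mannose hold steady, use those results for your comparison, and write the shortfall beside them.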